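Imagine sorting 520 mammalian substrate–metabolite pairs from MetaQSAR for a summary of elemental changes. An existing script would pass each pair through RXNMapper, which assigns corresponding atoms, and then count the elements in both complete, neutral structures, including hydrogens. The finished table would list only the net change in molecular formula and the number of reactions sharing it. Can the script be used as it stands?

Start from how a record is made. A chemist identifies a metabolite and stores its structure alongside the substrate. Each structure fixes its own atom counts. Mapping then adds a proposed correspondence between the two sets of atoms.

That correspondence matters when the aim is to locate the reacting atom. In MetaQSAR, sites read from RXNMapper agree exactly with experts in about half of reactions, whereas aligning the largest shared substructure gives about two thirds.

Here, however, the required quantity for each element E is:

change(E) = count of E in metabolite − count of E in substrate.

Let a map pair m atoms of that element. If the metabolite contains p and the substrate contains s, the unpaired atoms number p − m and s − m. Their difference is (p − m) − (s − m) = p − s, so the map cancels. A hydroxylation gains one oxygen whichever oxygen the software treats as new.

Every mapper therefore yields the same table. Run the existing script and group the reactions by formula change.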